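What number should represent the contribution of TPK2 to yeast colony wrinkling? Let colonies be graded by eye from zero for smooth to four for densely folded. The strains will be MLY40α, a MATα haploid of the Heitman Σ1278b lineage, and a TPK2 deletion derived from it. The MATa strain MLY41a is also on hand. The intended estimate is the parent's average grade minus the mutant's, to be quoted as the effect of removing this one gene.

A grade reflects the whole genotype. Hold ploidy, mating type and medium fixed, and consider two genes, TPK2 and RIM15. Let W be the grade with both intact, t the loss from deleting TPK2, r the loss from disabling RIM15, and i any further loss when both are gone.

- The intact parent scores W.
- Its knockout scores W − t.
- A RIM15-defective parent scores W − r.
- Its knockout scores W − r − t − i.

Subtracting within the first pair gives t. Subtracting within the second gives t + i. A matched control therefore cancels r but leaves all of i.

In haploids of this lineage, r is small and t is weak or undetectable, yet the double mutant clearly loses wrinkling. MLY40α carries a premature RIM15 stop and shows the enhancement, usually less strongly than a complete RIM15 deletion. The proposed subtraction thus overstates t. To obtain t, work as follows.

1. Sequence RIM15 position 1216 in parent and knockout. Keep the original subtraction if both have G, and continue if either has T, the stop.
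2. Delete TPK2 with a G418 marker in MLY41a, after confirming its intact RIM15. Cross this to a MATα strain of the lineage whose RIM15 is replaced by a hygromycin marker.
3. Dissect tetrads, and identify the four genotypes using 200 mg/L G418 and 300 mg/L hygromycin B.
4. Determine mating types and use only one, since W is lower for MATα than for MATa in this lineage.
5. Grow all four together on yeast extract and peptone agar with 0.5% glucose, grade on day six and calculate both differences.

The gap between the differences estimates i, although additive effects crossing a threshold of visibility could also produce such a gap. If the differences agree, retain the original estimate. If the intact-RIM15 difference is smaller, quote it for TPK2 and report the interaction separately.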